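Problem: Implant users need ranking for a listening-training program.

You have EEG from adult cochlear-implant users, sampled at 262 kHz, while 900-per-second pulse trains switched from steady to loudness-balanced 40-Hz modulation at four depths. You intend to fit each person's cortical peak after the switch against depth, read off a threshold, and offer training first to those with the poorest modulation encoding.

Each trial produces a brief cortical response to the switch, followed by sustained activity locked to the envelope. The brief response usually vanishes below full depth even when modulation is encoded, so your fit would give inflated or indeterminate thresholds and misdirect training. Test the sustained 40-Hz steady-state response instead.

1. Use the mastoid opposite the implant against Cz. Before filtering, interpolate linearly from 100 µs before each pulse onset to 900 µs after.
2. Check for leftover artifact, which can also test significant. Record five minutes each at 34, 37, 40 and 43 Hz, at full depth. Divide the slope of unwrapped phase lag, in degrees per hertz, by 360. Neural latency is 0.030–0.050 seconds. Near zero means the person is unmeasurable.
3. At each depth, apply Hotelling's T² to the complex 40-Hz Fourier coefficients of about 200 two-second modulated segments.

The shallowest depth with p < 0.05 is an upper bound on encoding threshold. An absent response does not establish poor encoding, so confirm behaviorally before allocating places.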